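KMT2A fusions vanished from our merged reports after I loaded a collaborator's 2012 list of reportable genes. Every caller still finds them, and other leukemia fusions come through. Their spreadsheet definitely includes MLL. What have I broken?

Almost certainly you have a gene symbol mismatch. MLL is the old name for KMT2A, so an exact match against the 2012 list discards your callers' KMT2A results. Change that entry and rerun one known positive to confirm.

Then map the whole list and your calls to stable HGNC IDs, since others may be affected, such as MKL1 (now MRTFA) and MLLT4 (now AFDN). Review ambiguous aliases by hand, especially MLL2, and look for septin names that Excel has turned into dates. If KMT2A still disappears, check for trailing spaces or a rule requiring both partners to match.

Make the loader warn about unrecognized symbols, regenerate every report since the list was loaded, and notify anyone who received a false negative.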